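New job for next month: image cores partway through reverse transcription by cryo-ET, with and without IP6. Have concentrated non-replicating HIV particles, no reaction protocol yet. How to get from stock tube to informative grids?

I'd establish endogenous reverse transcription by qPCR first, then freeze a time course from those conditions.

Start with about 20 mM Tris at pH 7.5, 150 mM NaCl, 2 to 3 mM MgCl₂ and 0.1 mM of each dNTP at 37 °C, with or without 40 µM IP6. Permeabilize with melittin, titrating around 10 µg/mL with and without IP6 at each dose. Too little may allow DNA synthesis yet leave cores stable without IP6, possibly through residual membrane, so both sets of grids could look alike. Choose a dose where the IP6 effect on late DNA has plateaued and the yield with IP6 is still strong. Do this at the particle concentration you'll freeze, because the requirement may rise with how much membrane you add.

Treat the stock with DNase to remove plasmid, then wash out the enzyme and any sucrose by gel filtration or gentle pelleting. Check that the particles are mature and carry active RT and a packaged genome.

Measure early, intermediate and late DNA at 0, 1, 2, 4, 8 and 16 hours, including no-dNTP and RT-inhibitor controls. IP6 should strongly increase late products. Freeze where these are still rising, probably 4 to 6 hours, plus time zero and 8 to 10 hours. Add a 30-minute point, since cores without IP6 may fall apart early, and a time-matched IP6 sample without dNTPs to separate synthesis from ageing. Save a qPCR aliquot from every tube you freeze.

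Apply 3 to 4 µL with 10 nm gold fiducials to glow-discharged holey carbon grids, blot for 3 to 5 seconds at high humidity, and plunge into ethane. Exchange the gold into the matching buffer so it doesn't dilute the IP6. Screen early, as particle density is often limiting. If holes are empty, concentrate before the reaction (and recheck the melittin dose) or try thin continuous carbon, since spinning afterward can damage cores.

At 300 kV, collect dose-symmetric tilts to ±60° in 3° steps, at roughly 120 e/Å² total and 3 to 5 µm underfocus. Score intact, partly open and collapsed cores blind. Purified cores are the alternative if membranes obscure the lattice, but purification loses material and selects for stable capsids.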